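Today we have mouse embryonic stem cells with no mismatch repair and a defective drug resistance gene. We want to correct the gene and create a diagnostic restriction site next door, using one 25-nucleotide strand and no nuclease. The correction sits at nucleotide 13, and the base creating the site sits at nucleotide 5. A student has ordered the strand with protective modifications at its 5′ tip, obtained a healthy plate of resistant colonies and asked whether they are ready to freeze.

Calling those colonies double mutants would probably be wrong about nine times in ten. An endonuclease apparently cuts inside the annealed strand, behind the protected tip, and the outer change falls away. So reorder with three phosphorothioate linkages running from nucleotide 5 to nucleotide 8, starting at the mutation and heading towards the correction. Now most colonies should keep both. Start at nucleotide 8 instead and you leave bonds open to cutting, so expect to lose about half. This is established at just one reporter, so digest and sequence your own clones before freezing.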